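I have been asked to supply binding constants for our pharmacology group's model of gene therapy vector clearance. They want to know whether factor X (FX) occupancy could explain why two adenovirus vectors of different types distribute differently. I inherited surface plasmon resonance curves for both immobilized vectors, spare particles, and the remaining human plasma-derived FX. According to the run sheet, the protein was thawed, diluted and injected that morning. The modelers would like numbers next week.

What catches my eye is that plasma-derived FX went straight from thawing to injection. It may carry active factor Xa, which interferes with measurements on only some adenovirus types. The gap between our vectors could thus be reproducible yet artificial, and the model would turn it into biology. Capsid cleavage is a plausible but unproven explanation. With only practical observation to go on, I know neither the error's size nor its direction, so I cannot correct the old constants.

A gel could miss the protease, and size exclusion would barely separate it. I will remeasure.

1. Most importantly, I will give the FX for both vectors 30 minutes on ice with 125 µM GGACK. That irreversibly blocks Xa and leaves the hexon-binding Gla domain alone.
2. I will dialyze FX and particles separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, clearing leftover inhibitor.
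3. I will verify inactivation with a chromogenic Xa substrate and quantify FX, taking an A280 of 1.16 over 1 cm as 17 µM.
4. My running buffer will be fresh dialysis buffer plus 0.1% BSA and 0.05% polysorbate 20.
5. Any proteolytic damage would be permanent, so I need a new chip, loaded as lightly as practical within 300–5,000 response units.
6. After a pilot, I will inject four or more concentrations bracketing each KD at 50 µL/min, duplicating one and extending one dissociation for tight binding.
7. I will regenerate for two minutes with 3 mM EDTA replacing the divalent cations, then re-equilibrate for one minute.
8. After reference and blank subtraction, I will fit a global 1:1 model and pass on KD = koff/kon only for sound fits.

Mock-treated FX on separate fresh surfaces will show whether skipping inhibition mattered. If drift persists after treatment, I will examine aggregation and mass transport.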